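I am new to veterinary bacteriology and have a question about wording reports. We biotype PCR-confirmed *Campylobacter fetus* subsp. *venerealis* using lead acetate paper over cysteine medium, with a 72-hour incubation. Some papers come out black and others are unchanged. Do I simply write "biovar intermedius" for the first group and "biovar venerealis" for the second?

You can call the black ones intermedius, but write "biovar pending" for the rest. Intermedius sometimes releases H₂S slowly, and stopping at 72 hours misses about 20% of it, however healthy the cultures look.

Keep those tubes microaerobic at 37 °C until day five, in a sealed container with an uninoculated control to help you spot contamination. Most of the missed isolates will darken their paper by then, and they count as intermedius too.

Test the remainder with the published L-cysteine transporter PCR, which yields 714 bp for intermedius and 310 bp for venerealis. You may also go straight to PCR to save the two days. If it says intermedius while the paper is unchanged, go with the PCR and show both results. If you have no access to that assay, write "presumptive biovar venerealis, lead acetate negative at five days".

The later reading has not been widely validated, so compare your own readings with PCR when you can. Report the infection itself immediately, because either biovar causes bovine genital campylobacteriosis.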